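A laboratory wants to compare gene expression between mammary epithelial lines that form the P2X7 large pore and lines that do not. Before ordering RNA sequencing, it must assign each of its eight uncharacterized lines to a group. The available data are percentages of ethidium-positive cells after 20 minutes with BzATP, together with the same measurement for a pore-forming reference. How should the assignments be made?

Most people would group the lines by ethidium percentage, but consider how that number arises. With roughly steady influx, a cell's signal above baseline is F = k(t − d), where d is the delay and k reflects permeability, dye concentration and brightness. It crosses threshold H at t = d + H/k.

An endpoint counts every cell that crosses within 20 minutes, so fast entry through a large pore and slow entry through a restricted route can score identically. Recording crossing times exposes the lag. A larger dye tests the restriction, because exclusion makes its k nearly zero.

Accordingly, film ethidium and TO-PRO-3 in parallel wells of every line and the reference, with vehicle, agonist, and agonist plus selective antagonist. Score attached cells against each dye's vehicle mean plus three standard deviations, and compare fractions and onsets.

Assign lines to the pore group only when both dyes show antagonist-sensitive entry. Keep ethidium-only lines separate, provided the reference admits both, and retest them with longer stimulation before sequencing. Charge also affects k, so these groups imply no exact size cutoff.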